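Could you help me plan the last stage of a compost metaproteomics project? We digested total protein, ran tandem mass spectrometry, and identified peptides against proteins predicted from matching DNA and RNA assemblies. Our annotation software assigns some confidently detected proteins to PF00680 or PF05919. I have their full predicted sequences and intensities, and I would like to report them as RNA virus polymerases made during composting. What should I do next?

Your spectra support the proteins' presence, but the viral label comes entirely from Pfam. Both families' source alignments have included reverse transcriptase (RT) relatives, and compost microbes carry plenty of those. Neither better peptide confidence nor a smaller E-value separates them reliably from RNA-dependent RNA polymerases (RdRps). I would proceed as follows, giving most care to the first two steps.

1. Download the source alignments for your Pfam release and build trees. Locate RdRp and RT groups through well-characterized members. If both appear, make a profile for each. Otherwise, compare against an existing RT profile.
2. Score the full predicted proteins against both. Advance only those with higher RdRp bit scores. Use known RTs and RdRps excluded from training to learn what margin is too close to call.
3. Drop anything with a strong RT BLAST match or an RT-like PalmScan core.
4. Seek at least two more supports, such as a PalmScan RdRp core and a predicted structure scoring above 100 bits against an RdRp in Foldseek. These checks are heuristic and not independent.

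Report the number surviving each step, and sum intensities only for the final set.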